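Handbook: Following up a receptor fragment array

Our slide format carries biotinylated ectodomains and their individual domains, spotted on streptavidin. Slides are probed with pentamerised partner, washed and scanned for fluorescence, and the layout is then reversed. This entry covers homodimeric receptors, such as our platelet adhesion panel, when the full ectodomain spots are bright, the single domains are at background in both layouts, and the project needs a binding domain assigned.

Most people would next print longer fragments, assuming that the site spans several domains. However, dark spots show only that this assay detected nothing. Truncation can break a dimer that pentamerisation need not restore, and washing can remove complexes.

1. Take every single domain to surface plasmon resonance before cloning anything. This matters most, because a fragment negative in both layouts may bind there with roughly intact affinity.
2. Load a streptavidin chip with about 150 response units of tag-only reference. Load each construct, including the full ectodomain, to 150 × construct mass / reference mass, so that molar densities match.
3. Gel-filter monomeric partner just before use, since aggregates exaggerate affinity. Inject 0.1 to 10 times the intact KD at 20 µl/min.
4. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is partner concentration. Specific saturation with near-intact KD identifies the main site.
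5. Retest negatives at higher density with a matched reference, as a precaution. If all stay negative, check folding and oligomeric state before making pairs or forced dimers.

Evidence for such recovery is limited, so confirm it with independent preparations.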